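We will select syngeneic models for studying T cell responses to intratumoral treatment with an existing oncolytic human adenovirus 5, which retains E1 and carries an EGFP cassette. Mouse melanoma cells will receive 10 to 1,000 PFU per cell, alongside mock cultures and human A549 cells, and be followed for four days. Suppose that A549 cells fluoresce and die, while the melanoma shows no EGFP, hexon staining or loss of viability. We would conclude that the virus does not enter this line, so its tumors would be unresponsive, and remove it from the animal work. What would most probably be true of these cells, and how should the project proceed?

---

The A549 result would show that the stock works, but your three negatives in the melanoma may not be independent. Hexon is a late protein, and killing largely depends on the viral cycle progressing. Mouse cells often take up human adenovirus 5 and express early genes, yet support late protein synthesis and progeny production poorly. Both readouts could therefore be blank with virus inside.

That leaves EGFP carrying the whole argument about entry, and you haven't said what drives it. In viruses that retain E1, reporters are often tied to late transcription, in which case EGFP would fail along with hexon. Even a constitutive cassette will look much brighter in A549, where the genome is amplified.

Could entry really be the obstacle? Some mouse melanomas have little CAR, the attachment receptor, and a dark constitutive reporter would make that more plausible. However, low CAR usually makes uptake inefficient without abolishing it, and 1,000 PFU per cell is a heavy exposure. Four days is also ample for expression, so neither more virus nor more time seems likely to help.

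Nor does the culture result predict an unresponsive tumor. Capsids and viral DNA can trigger innate sensing, including in tumor myeloid cells, and support T cell responses without productive replication.

I think these cells most probably admit the virus and then restrict its gene expression or replication, though my confidence is moderate until you know the promoter. Test this with a replication-defective Ad5 carrying the same capsid and a constitutive reporter active in mouse cells, and measure E1A transcripts after infection with your own virus. Keep the line for a small intratumoral pilot against vehicle, judged on T cell responses and tumor growth, with the understanding that it would model immune stimulation with little or no oncolytic spread.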